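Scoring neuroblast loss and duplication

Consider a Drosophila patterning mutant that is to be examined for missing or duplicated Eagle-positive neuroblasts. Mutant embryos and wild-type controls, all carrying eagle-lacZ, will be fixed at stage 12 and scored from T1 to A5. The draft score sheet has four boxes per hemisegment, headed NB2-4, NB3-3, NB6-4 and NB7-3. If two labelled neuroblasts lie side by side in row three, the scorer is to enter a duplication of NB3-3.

This sheet would report a duplication in a normal thorax. Wild-type thoracic hemisegments have five Eagle-positive neuroblasts at stage 12, and only abdominal ones have the classical four. The fifth is a separate, Msh-positive stem cell that occupies the abdominal position of NB3-3, with NB3-3 itself just lateral to it. The sheet could also hide a real loss, because a thoracic hemisegment missing one cell would appear complete.

Give the thorax five boxes, and establish the pattern in the controls first.

1. Co-stain for the reporter, Msh and Deadpan. Eagle cannot distinguish the two row-three neighbours, and Deadpan keeps progeny out of the neuroblast count.
2. Confirm stage 12. Older embryos have lower thoracic counts because NB6-4 and NB7-3 die before embryogenesis ends.
3. Enter those two posterior cells and set them aside. Count abdominal NB6-4 even though it is a glial precursor.
4. Enter the remaining Eagle-positive, Msh-negative neuroblast as NB3-3.
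5. Enter the Eagle-positive, Msh-positive neuroblast lateral to it as NB2-4.
6. In the thorax, enter the neuroblast with both markers immediately medial to NB3-3 as the extra cell, provisionally called NB3-4.
7. Check T3 against A1 in one control embryo. If the cell entered as NB3-3 has Msh only in T3, different cells have been matched.

Then score the mutants with the same stains, comparing each segment with the same segment in controls.

Is this certain to name every cell correctly? In the wild-type thorax and typical abdominal segments at stage 12, the counts and the Msh distinction can be relied on. They describe the wild type, however, and a patterning mutation may change a cell's markers or position, so the same rules give only working identifications in the mutant. Record each mutant cell's markers and location with its name, and judge gains and losses against five in the thorax and four in the abdomen.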